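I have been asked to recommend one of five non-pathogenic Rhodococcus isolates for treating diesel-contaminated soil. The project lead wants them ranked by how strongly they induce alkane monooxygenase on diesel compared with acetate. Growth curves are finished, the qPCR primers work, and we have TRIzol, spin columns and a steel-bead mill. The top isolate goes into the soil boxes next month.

My ranking needs intact RNA from every isolate, or I could be ranking degradation. Those waxy envelopes make the mill tempting, but steel beads mostly give damaged RNA or none. Concentrated lysozyme opens these cells reliably. I'll resuspend about 10 mg of drained cells in 100 µL of 40 mg/mL lysozyme, without detergent, for one hour at 37 °C. Silica columns and DNase come next, since TRIzol generally fails even after digestion. Before comparing isolates, I want distinct 23S and 16S bands and clean controls without reverse transcriptase.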